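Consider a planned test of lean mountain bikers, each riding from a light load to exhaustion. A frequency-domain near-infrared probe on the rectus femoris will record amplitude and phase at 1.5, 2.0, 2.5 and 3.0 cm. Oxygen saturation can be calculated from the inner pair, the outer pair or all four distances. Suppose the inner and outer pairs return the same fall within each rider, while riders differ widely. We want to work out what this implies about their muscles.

Begin with what a pair measures. For amplitudes A1 and A2 at distances r1 and r2, the slope of log amplitude is

(ln A2 − ln A1) / (r2 − r1).

A thin absorber that multiplies both amplitudes by k adds ln k to both terms, leaving the slope unchanged. This is why a neutral density filter on a tissue phantom largely cancels.

Millimetres of fat are different, because they form part of the volume sampled. As a simple illustration, let a pair report a weighted average:

measured saturation = w × muscle saturation + (1 − w) × fat saturation.

If the weight and the fat's saturation stay roughly constant during the ride, then

measured fall ≈ w × muscle fall.

Dividing one pair's result by the other's gives

inner fall / outer fall ≈ w(inner) / w(outer).

A ratio near one says that the weights are alike. It does not say that either weight is near one, so agreement cannot show that fat contributes little.

In lean athletes doing this exercise, the pairs do agree, and falls calculated from all distances are nevertheless smaller under thicker fat, even with layers typically near 5 mm. Similar dilution at both pairs is the likely explanation, although the muscle's own fall may also vary with sex, fitness or workload reached. On either account, the missing variable is thickness, and the procedure follows.

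1. Measure fat at the probe site in every rider. Skinfold calipers will serve.
2. Under a common protocol, calculate saturation at light load minus saturation at exhaustion.
3. Plot this against thickness, among riders of the same sex and similar fitness where possible.
4. Fit fall = a + b × thickness, and obtain the confidence interval for b. A value near zero reassures only if that interval is tight.
5. If b is negative, first try matching riders on thickness or adjusting for it, and examine what differences remain.

Use the ratio of the pairs to decide whether the spacing matters, and use the thickness plot to decide how to compare the riders.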